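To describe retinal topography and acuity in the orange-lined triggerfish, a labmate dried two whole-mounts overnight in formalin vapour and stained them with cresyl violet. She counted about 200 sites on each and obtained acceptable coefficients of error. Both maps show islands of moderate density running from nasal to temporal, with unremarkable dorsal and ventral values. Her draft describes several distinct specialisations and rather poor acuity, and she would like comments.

Maps like these can arise when thick vitreous stays attached across the central retina and leaves the underlying cells too faint to count. One streak becomes islands, and half to two thirds of its peak may vanish. Ordinary edges, precise sampling and agreement between identically prepared retinas cannot exclude this.

The cause remains a suspicion until she inspects the slides. Are the islands and gaps stained as deeply as the periphery? If not, she should withhold both conclusions and carefully clear another retina. Islands that recur under uniform staining can be reported.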